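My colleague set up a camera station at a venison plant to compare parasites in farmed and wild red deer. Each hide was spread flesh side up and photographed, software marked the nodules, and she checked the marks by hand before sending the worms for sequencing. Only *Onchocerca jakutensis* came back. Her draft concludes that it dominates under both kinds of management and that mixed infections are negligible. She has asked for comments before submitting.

The conclusion needs a surface that the camera never saw. When the hide is pulled, *O. jakutensis* nodules go with it, but most *O. flexuosa* nodules continue down the line in the fascia of the back. Checking the software by hand shows only that it finds what is on the hide. Either group could carry plenty of *O. flexuosa*, including mixed infections, and yield these same photographs.

The present draft can compare the proportions of farmed and wild deer with confirmed *O. jakutensis*. It should drop the claims about dominance and coinfection, and acknowledge that *O. flexuosa* could be frequent. It should not offer an upper prevalence limit either. That would be roughly 3/(n × s) for n deer, and the detection probability s is unknown here and possibly close to zero.

To answer the original question, I suggest the following:

1. Add a carcass inspection point between skinning and trimming, with one identifier linking carcass and hide. This is the essential change.
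2. Enrol deer from both groups without regard to visible lumps.
3. Keep examining hides, with attention to the lower back and thighs. Inspect the carcass fascia by hand from the shoulder blades to the sacrum and over the thighs.
4. Log the surface and region of every nodule. A carcass that passes uninspected must be logged as unexamined.
5. Determine species from both sources by morphology and nd5 or cox1 sequence.
6. Work out each group's prevalences from animals with the relevant tissue examined, and assess mixed infections in those with both surfaces examined.

She should also cross-tabulate species and surface for each group. Support for the separation rests on few animals, and if farmed and wild deer are skinned differently, it may not be equally sharp in both.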